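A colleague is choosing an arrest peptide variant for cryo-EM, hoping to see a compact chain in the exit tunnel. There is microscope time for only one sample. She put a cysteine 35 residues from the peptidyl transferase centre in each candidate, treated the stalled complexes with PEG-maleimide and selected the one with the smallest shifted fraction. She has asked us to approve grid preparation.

Hold the grids, because this screen may have selected an extended chain. Even compact peptides can expose residue 35, and exposed cysteines label to a limit that depends on the construct. That limit can be roughly twofold lower for an extended variant. Its cause is unsettled, and some compact variants also label poorly, so her reading establishes neither conformation.

Before committing the session, she should probe each candidate at five-residue intervals from 20 to 45, alongside known compact and extended controls. The range must capture both the protected baseline and the exposed plateau. She should then express each background-corrected shifted fraction as a proportion of that candidate's plateau and locate the interval where it passes 0.5. RNase release should increase labelling at the protected sites.

The best candidate is the one whose protection reaches farthest from the peptidyl transferase centre, even if its outer sites label most strongly. She should also measure its stalling separately, since compaction does not guarantee the efficient arrest she needs for well-occupied ribosomes.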